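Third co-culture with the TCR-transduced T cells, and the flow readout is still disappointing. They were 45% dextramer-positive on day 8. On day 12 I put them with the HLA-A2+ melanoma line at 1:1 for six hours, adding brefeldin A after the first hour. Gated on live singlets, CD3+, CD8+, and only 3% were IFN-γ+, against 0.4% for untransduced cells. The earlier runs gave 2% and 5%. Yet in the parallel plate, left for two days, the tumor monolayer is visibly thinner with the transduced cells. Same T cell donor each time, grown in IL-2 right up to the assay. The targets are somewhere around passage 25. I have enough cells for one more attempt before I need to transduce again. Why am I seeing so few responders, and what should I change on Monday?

I suspect the melanoma cells present too little peptide to trigger much IFN-γ in six hours. Killing needs less antigen than cytokine production and accumulates over two days, which would explain the thinner monolayer. Melanoma lines can also lose antigen or HLA-A2 with passage.

Next likeliest is that the T cells respond poorly straight out of IL-2. Wash them on Sunday and rest them overnight without it. Your denominator matters too: 3% of CD8 cells is about 7% of the transduced cells if they are still 45% positive, and that fraction may have fallen. Repeat the dextramer on an unstimulated aliquot.

On Monday, use 100,000 T cells per well at 1:1 and compare untreated melanoma with melanoma pulsed with 1 µM cognate peptide for an hour and washed. Include T cells alone, untransduced cells, PMA/ionomycin and, if available, T2 cells with and without peptide. Also pretreat some melanoma from Saturday with IFN-γ at 100 to 200 U/mL and wash well. That raises HLA, although it can reduce processing of some epitopes, including MART-1.

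Use round-bottom wells and spin briefly to encourage contact. Keep your timing, but add anti-CD107a at the start, include monensin with the brefeldin, and stain for TNF too. Gate CD3 and CD8 generously, because responders downregulate both. Check your old files for those dim cells now, and for responders lost from the singlet gate as tumor conjugates.

If pulsing rescues the response, natural presentation is limiting, so thaw earlier-passage targets and check antigen expression. If only pulsed T2 cells work, suspect HLA-A2 loss or suppression by the tumor, and stain for A2 and PD-L1. If only PMA works, look at TCR expression and pairing before transducing again. If even that is weak, check the intracellular stain, then try younger cells from another donor.

If cells run short, prioritize pulsed versus unpulsed melanoma. Save 24-hour supernatant from wells without transport inhibitors for an IFN-γ ELISA as your fallback.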